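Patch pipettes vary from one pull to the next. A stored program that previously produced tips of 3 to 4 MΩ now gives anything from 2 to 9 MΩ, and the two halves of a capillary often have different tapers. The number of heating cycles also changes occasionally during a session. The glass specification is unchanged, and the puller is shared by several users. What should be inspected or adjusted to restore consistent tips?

Inspect the filament first, because a bent, shifted or ageing one is the likeliest cause on a shared puller. With the unit off and cool, look for sagging, thinning, fused glass and loose mounting screws. Check that the capillary runs through the correct position, centred for a box filament, and that the filament sits directly over the air jet, if fitted. Replace it if damaged.

Next, check the clamps and puller bars. Slipping glass or a dragging carriage gives unequal halves, so clean the grooves, replace worn pads and confirm that both sides move freely with matched cable tension. Do not oil the bearings. On an air-cooled model, also replace exhausted desiccant and check the pressure, since humidity alters cooling.

Compare the program with your recorded settings. On a Sutter-style puller, run a new ramp test and start with heat near that value. Find the range of velocities giving the same number of cycles, usually four or five, and choose its middle, since a borderline setting makes the count flip.

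After a 15 minute warm-up, pull ten capillaries at even intervals, keeping left and right halves separate. One side being consistently longer indicates alignment, random variation suggests slipping or friction, and steady drift suggests the jaws need longer to cool. If scatter persists with a new filament and fresh glass, arrange a service.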